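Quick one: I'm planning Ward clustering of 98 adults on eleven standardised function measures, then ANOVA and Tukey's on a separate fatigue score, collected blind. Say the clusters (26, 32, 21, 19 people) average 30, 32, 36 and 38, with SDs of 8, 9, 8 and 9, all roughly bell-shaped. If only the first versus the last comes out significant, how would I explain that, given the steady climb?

Tukey's test uses one pooled variance, so I'd first consider whether unequal spread could be deciding which pairs pass. That would take substantially different SDs, especially with unbalanced groups. Yours are 8 and 9, a variance ratio of only about 1.3, and the larger SD belongs to both the biggest and the smallest cluster. The pooled SD of about 8.5 suits all four.

With your group sizes, each difference has a standard error of roughly 2.3 to 2.7 points, so a gap must reach about 6 to 7 points to pass Tukey's threshold. First versus last, at 8 points, clears it (p roughly 0.01). The two 6-point gaps narrowly miss (p roughly 0.08), and the neighbouring gaps of 2, 4 and 2 fall well short. The overall ANOVA gives an F of about 4.1 on 3 and 94 degrees of freedom, with p just under 0.01.

So your result is just what you'd expect when the steps are small relative to their uncertainty: only the extremes are far enough apart to distinguish with this many people. That doesn't mean the other pairs are equal. You could write: "Fatigue differed across clusters, with means ranging from 30 to 38. The last cluster scored 8 points higher than the first (Tukey-adjusted 95% CI roughly 1 to 15). The other two had intermediate means, and no other pairwise difference was significant."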